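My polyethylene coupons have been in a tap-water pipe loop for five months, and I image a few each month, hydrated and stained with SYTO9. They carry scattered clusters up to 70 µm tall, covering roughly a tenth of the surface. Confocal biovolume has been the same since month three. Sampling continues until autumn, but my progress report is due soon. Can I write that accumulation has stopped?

Not yet. Even thin, patchy biofilms can have clusters that stain only at their edges, so biovolume can hold steady through a severalfold rise in cells. Check each month's largest clusters for dark interiors in XZ and YZ views. From now on, halve each coupon, imaging one half and measuring cell counts and intracellular ATP per area on the other. If these rise while clusters look hollow, base the trend on them and call biovolume a lower bound. Until you have made those checks, describe the plateau as inconclusive.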